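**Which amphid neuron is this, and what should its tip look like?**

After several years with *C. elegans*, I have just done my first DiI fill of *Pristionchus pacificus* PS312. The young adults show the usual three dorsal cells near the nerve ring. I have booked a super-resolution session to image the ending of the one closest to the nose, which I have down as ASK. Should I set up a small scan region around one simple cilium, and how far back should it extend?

**Accepted answer**

Allow room for two cilia and a bulky base, because that cell is probably ADF (AM9). The ASK, ADL, ASI sequence you know becomes ADF, ASK, ADL in this species. ADF has DiI uptake and ASI lacks it, so you still see three cells, but none has the name you would expect.

You can verify this before your session.

1. Start at the back of the trio and follow the axon. ADL is unique in staying out of the amphid commissure. It meets the nerve ring laterally, then runs both dorsally and ventrally. This is your strongest evidence. Hunting for ADL by its familiar double cilium would send you to the wrong cell, since it has only one here.
2. Add DiO. Only ADL and ASJ take it up, and ASJ lies more ventrally. Moving toward the nose from the double-stained dorsal cell, you reach ASK and then ADF.
3. If you can obtain the strains, fill *Ppa-odr-7* and *Ppa-odr-3* reporter animals. The former should mark your cell plus the more ventral AWC. The latter should mark the middle cell plus the putative AWA. Set aside what those promoters label in *C. elegans*.
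4. Now define the scan. Include an irregular periciliary swelling around 14 µm behind the nose tip and the channel ahead of it, adjusting from a preview. The two cilia may be distinguishable, though a closely packed pair could look like one.

Expect a crowded channel, with 13 cilia from 11 neurons and no wings, while AFD's fingers remain in the sheath. AWA also has two cilia but takes no dye, so follow your dendrite all the way from its cell body. Its slot in the channel may differ even between left and right.

Write "putative ADF" in your caption. Unlike the well-supported ADL assignment, it relies mostly on ending morphology, and it does not establish what the neuron senses.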